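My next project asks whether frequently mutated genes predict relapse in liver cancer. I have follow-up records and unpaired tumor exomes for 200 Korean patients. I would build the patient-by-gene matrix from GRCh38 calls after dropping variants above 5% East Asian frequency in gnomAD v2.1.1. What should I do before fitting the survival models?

Reannotate your normalized calls with gnomAD v4.0 or later, including genomes, and add KOVA 2. The older annotation can miss very common alleles on GRCh38, so your "mutated" group could simply be people who inherited a polymorphism.

Exclude variants exceeding 5% in East Asians or Koreans in any source, except known somatic hotspots, and never convert a missing frequency to zero. The additional exclusions are not necessarily germline, so label them and retain the rows. Look up any highly recurrent survivors, then fit your models to the rebuilt matrix.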